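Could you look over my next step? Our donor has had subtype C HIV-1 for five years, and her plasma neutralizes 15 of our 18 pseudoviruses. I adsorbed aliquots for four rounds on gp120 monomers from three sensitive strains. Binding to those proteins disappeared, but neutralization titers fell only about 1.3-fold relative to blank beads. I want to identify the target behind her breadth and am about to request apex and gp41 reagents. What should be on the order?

Add N332-supersite mutants before you send it. Although the familiar monoclonals against that site bind monomers, as many as half of broad plasmas that depend on it can keep most of their titer after adsorption. Your result makes only the CD4-binding site unlikely, and even that is provisional.

1. Choose four or more sensitive strains spanning subtypes. For each, request the parent pseudovirus, single supersite glycan knockouts and double knockouts, which catch antibodies able to use an adjacent glycan.
2. Titrate unadsorbed plasma on each set and calculate parent ID50 divided by knockout ID50. Repeated losses across more than three strains support N332 dependence despite your adsorption result.
3. Run apex mutants at 160, 166, 169 and 171 concurrently, since N160 alone misses many apex responses.
4. Verify any MPER signal by peptide competition against HIV-1, and try interface mutants if activity is still unexplained.
5. Rank the sites by median loss and proportion of strains affected, allowing a mixed answer.

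Not every laboratory sees N332 responses resist depletion, so track how often your own donors' adsorption and knockout results conflict.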